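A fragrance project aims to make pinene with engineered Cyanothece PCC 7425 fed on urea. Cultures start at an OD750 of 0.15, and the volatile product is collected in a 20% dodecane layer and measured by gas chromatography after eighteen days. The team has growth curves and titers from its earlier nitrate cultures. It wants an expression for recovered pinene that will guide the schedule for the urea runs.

Let X(t) be cell density, q(t) production per cell, and s the time of solvent addition. If earlier product escapes and later product is trapped, recovery per culture volume at harvest time T is

P(s) = ∫ q(t)X(t) dt, integrated from s to T.

If the cells ignored the solvent, s = 0 would be best. That nearly holds on nitrate. On urea, however, dodecane can inhibit dilute cultures, so the integrand itself depends on s. Splitting the integral at 72 hours gives

P(72) − P(0) = later production gained − early product forgone.

The forgone term covers three days with few cells and is probably small. The gained term covers fifteen days of better growth. Sensitive cultures should therefore grow for about 72 hours before receiving dodecane.

This timing has only narrow support, from limonene production. Whenever the medium changes, run immediate, delayed and no overlay in triplicate, with equal-nitrogen nitrate controls. Divide overlaid growth by overlay-free growth to detect inhibition. Choose the largest P, measured as (overlay concentration × remaining overlay volume + product previously sampled) ÷ culture volume.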